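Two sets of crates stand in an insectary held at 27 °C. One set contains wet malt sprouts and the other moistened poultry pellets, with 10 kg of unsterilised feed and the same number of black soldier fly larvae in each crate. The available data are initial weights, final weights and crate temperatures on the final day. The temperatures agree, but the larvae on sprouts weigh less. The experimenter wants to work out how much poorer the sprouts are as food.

Assigning the whole shortfall to nutrition would count any heat effect as food quality. To see why, begin with a crate's heat balance:

C × dT/dt = microbial heat + larval heat − heat lost.

Here C is heat capacity and T is substrate temperature. Microbial heat can peak early, whereas larval heat builds later. Two feeds can therefore drift over 20 °C apart and meet again.

Relative growth rate, g, depends on feed and temperature, among other things, so:

ln(final weight / initial weight) = ∫ g(feed, T(t)) dt.

Weight thus reflects the entire temperature curve, which its endpoint cannot reconstruct. The present data leave both explanations open.

It follows that each crate's core must be measured at least daily from setup. Weigh samples daily too, and plot 100 × ln(later weight / earlier weight) / days elapsed alongside temperature.

If only one feed runs hot, both arguments of g change together, and regression cannot reliably separate them. Repeat both feeds with and without cooling, fixing ration, moisture and density. With cooled curves matched, a reduced shortfall implicates heat.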